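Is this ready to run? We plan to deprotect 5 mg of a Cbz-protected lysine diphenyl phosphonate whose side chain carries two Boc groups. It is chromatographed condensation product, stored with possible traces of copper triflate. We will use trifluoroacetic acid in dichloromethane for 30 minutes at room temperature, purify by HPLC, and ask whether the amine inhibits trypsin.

The usual worry is losing Cbz, but it withstands such brief, unheated treatment.

You also have an acid-sensitive mask sitting with a Lewis acid, which could unmask it early. That matters when the exposed nitrogen has something to attack. It is possibly why di-Boc aminopentanal condenses in 5% yield or less: losing one Boc lets it cyclise onto its aldehyde. That condensation is better run with 5-azidopentanal.

Your material is past that step, however, and has no aldehyde left. Some may well have shed a Boc in storage, but you are about to remove both, and the mono-Boc and di-Boc compounds give the same amine. Go ahead with the 30-minute deprotection, evaporate, purify and run your trypsin assay as planned.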